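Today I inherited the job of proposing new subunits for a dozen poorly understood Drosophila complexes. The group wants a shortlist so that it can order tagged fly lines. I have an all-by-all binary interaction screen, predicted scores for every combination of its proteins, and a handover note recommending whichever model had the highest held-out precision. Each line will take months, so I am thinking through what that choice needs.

Before choosing, I must count the self-pairs in each model's top list. Proteins bind themselves at a far higher rate than they bind a random other protein, so predicting homodimers can earn excellent precision, and even bench confirmation, without giving me one new subunit. I'll drop self-pairs and training pairs from the candidates, drop self-interactions from the held-out positives, refill each list and recalculate precision. Homodimer prediction gets its own comparison. My shortlist will come from the winner on different proteins, with each subunit excluded from its own row.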